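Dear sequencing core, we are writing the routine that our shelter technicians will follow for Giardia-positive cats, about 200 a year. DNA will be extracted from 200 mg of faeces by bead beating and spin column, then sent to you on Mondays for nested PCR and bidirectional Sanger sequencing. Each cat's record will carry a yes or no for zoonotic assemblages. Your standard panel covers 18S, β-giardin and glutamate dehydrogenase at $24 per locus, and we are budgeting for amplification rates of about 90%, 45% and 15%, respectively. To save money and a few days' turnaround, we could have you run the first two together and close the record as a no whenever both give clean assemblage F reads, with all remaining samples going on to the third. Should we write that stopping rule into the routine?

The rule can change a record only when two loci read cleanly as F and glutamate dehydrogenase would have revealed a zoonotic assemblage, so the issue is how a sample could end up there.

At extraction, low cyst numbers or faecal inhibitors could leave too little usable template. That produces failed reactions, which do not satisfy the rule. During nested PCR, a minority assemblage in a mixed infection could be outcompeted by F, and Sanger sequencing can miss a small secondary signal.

Two F reads therefore establish that F is present, whereas the record would claim that A and B are absent. That claim requires assays able to detect them alongside F, and nothing in the plan demonstrates this. The rule would also conceal its own errors, because the cats it closed would never be tested further.

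Whether such errors are rare or common cannot be calculated from amplification rates. Experimental testing of these PCRs provides the missing fact, which is that 18S and β-giardin both often overlook assemblage B. In cats, B may appear only at glutamate dehydrogenase, even after clean, matching F reads. Its frequency is poorly established and may depend on the protocol, so the shelter should review after a year how often the third locus changed such a call.

The stopping rule should not be adopted. Running all three loci together adds at most 90 tests at $24, or $2,160 a year, and removes the second round of waiting. Any reliable A or B read should give a yes. A no should mean that all three loci worked and detected neither. All other cats, including those with two F reads and a failed third locus, should be recorded as undetermined.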